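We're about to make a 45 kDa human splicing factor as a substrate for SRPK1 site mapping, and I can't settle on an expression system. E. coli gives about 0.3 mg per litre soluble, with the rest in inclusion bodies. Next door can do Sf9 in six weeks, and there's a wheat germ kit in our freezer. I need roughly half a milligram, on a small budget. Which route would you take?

I'd stay with E. coli. Three or four litres should give you half a milligram after purification losses, and the protein should carry very little phosphate. Sf9 cells and wheat germ extract both contain kinases that could modify your sites beforehand, and the kit is unlikely to make enough cheaply.

Use a Rosetta-type strain for the rare arginine codons, and induce with 0.1 to 0.2 mM IPTG overnight at 16 to 18 °C. Purify in 0.5 to 1 M NaCl with nuclease treatment at lower salt first to remove RNA. Adding 50 mM each of arginine and glutamate helps limit aggregation. Check the intact mass, since RS domains get clipped.

Some E. coli preparations, though not all, still give sporadic phosphosites by MS. Check yours with three identically processed substrate-plus-ATP controls, and credit SRPK1 only with sites reproducibly above them.

If the soluble material misbehaves, purify the inclusion bodies in urea and refold, which often works for SR proteins. Keep Sf9 as the last resort, with phosphatase treatment before mapping.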